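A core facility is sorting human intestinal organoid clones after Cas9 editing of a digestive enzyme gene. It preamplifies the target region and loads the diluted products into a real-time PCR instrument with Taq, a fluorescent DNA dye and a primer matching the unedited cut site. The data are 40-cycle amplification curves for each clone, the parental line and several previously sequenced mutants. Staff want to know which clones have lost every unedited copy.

Start with N templates, each copied with probability p per cycle. A perfect match has p near 1, while a small indel lowers p without making it zero. Every copy incorporates the primer, so its descendants match perfectly and double normally. After n cycles, before saturation,

product ≈ pN × 2ⁿ.

The mutant curve is therefore merely delayed, by about log₂(1/p) cycles. If p were 0.001, it would rise ten cycles late and could still be scored as wild type.

Detecting a wild-type fraction f requires p to be far below f. Hotter annealing and lower magnesium can each reduce p, so test both on the sequenced mutants, including a one-base indel. Run a gradient that includes Tm +4 °C. Whether heat alone works differs among laboratories and needs checking locally. Also titrate MgCl₂ from 0.75 to 1.5 mM in magnesium-free buffer with 200 µM dNTPs. Step by 0.05 mM up to 1.0 mM, because matched priming also collapses just below the useful window, typically 0.8–1.0 mM.

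Choose conditions where wild type amplifies in triplicate, mutants stay flat and a 1% wild-type mixture registers. Sequence clones that preamplify but then stay flat.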